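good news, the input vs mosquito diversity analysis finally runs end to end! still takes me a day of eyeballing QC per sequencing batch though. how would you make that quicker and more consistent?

Nice work! I'd turn the judgments you make by eye into pass, review and fail rules, then have the pipeline produce one report so you only inspect the exceptions.

1. Collect one row of metrics per library. MultiQC can combine fastp, samtools and mosdepth output with your own columns, such as input genome copies, variant counts and replicate agreement.

2. Keep thresholds in a versioned configuration file. Assuming this is viral sequencing with calls around 3%, reasonable starting points are 1,000 input copies and 400x to 1,000x depth across 90% of the target. Template matters especially here, because low-titer mosquitoes can show distorted diversity despite excellent depth.

3. Judge controls first. Hold the batch if negatives have substantial target coverage or the positive control's frequencies leave their usual range. Including the same control every run makes drift easy to see.

4. Flag things that mimic diversity, including strand bias, variants near read ends or primers, unusual substitution patterns and minor alleles matching a neighboring well's consensus. Check that each mosquito matches its assigned input, but don't fail it for unusual diversity alone, since bottlenecks can produce that.

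5. If your input is a bloodmeal and you count variants below about 2%, compare all twelve substitution types across bloodmeals and mosquitoes. Some bloodmeals carry excess rare G>U calls (G>T in reads), probably from oxidation, inflating input diversity even when replicates agree. If yours do, use an unaffected bloodmeal from the same stock or the stock itself, or compare diversity with and without G>U in every sample.

6. Generate the same three plots for every flagged sample: coverage, allele frequency by position and replicate against replicate, if available. Record each decision and reason in a file the pipeline reads, so reruns preserve them.

7. Test the rules on two or three batches you've already reviewed, resolve disagreements and freeze the thresholds. Keep spot-checking about five passing samples per batch, with group labels hidden.

If you only have an afternoon, start with a script that makes the metrics table and sorts it by number of flags. That should deliver much of the saving, and an hour of review per batch is a sensible eventual target.

Have the report count exclusions by group and titer, too. Consistently dropping low-titer mosquitoes could bias your comparison, so check that the result holds under stricter and looser cutoffs.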